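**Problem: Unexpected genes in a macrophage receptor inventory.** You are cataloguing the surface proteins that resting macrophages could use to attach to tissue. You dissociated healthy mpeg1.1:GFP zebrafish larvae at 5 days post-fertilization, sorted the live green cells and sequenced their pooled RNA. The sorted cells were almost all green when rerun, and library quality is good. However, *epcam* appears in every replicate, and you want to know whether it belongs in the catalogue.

**Likely cause:** Metaphocytes, which express *epcam*, also transcribe *mpeg1.1*. So do dendritic-like cells, NK-like cells and neutrophils, even at this age. Their GFP is real, so neither autofluorescence gating nor rerunning the sample establishes macrophage identity.

**Fix:** Add a second macrophage reporter, such as red *mfap4*. Compare double-positive, GFP-only and total GFP-positive cells by qPCR for *epcam*, *flt3*, *eomesa* and *mpx*, representing those four populations. This remedy needs validation: the markers should fall in double-positive cells. Before listing a receptor, locate its transcript in macrophages by in situ hybridization or single-cell sequencing.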